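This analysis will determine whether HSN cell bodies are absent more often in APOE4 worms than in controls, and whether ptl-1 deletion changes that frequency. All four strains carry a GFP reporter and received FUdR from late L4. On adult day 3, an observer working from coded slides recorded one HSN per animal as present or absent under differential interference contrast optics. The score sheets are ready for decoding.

We will analyze the counts as recorded. False losses are a concern when presence is judged by fluorescence, because APOE4 and ptl-1 deletion each dim the reporter. Here, somas were identified by differential interference contrast, so reporter brightness did not determine the calls and no rescoring is needed. For each genotype, we will divide absent somas by those sought and give a confidence interval. We will compare proportions by chi-squared test, or Fisher's exact test if expected counts are small, and report the frequency of soma absence.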